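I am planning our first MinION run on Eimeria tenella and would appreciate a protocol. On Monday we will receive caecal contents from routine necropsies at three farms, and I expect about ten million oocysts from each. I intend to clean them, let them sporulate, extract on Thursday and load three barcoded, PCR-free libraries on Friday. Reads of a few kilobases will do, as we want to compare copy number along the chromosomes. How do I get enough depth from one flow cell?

Move the extraction back by about a month. Nanopores read whatever DNA you supply, and an extract from recently harvested oocysts can be almost entirely foreign. Five weeks of storage can improve nuclear coverage by tens of times over harvest day, probably because chicken and bacterial DNA decays. By Thursday you would have gained very little of that.

1. Clean the oocysts on Monday and suspend them in 2% potassium dichromate at about 21°C with agitation.
2. Check on day three that roughly 90% have sporulated.
3. Continue incubating until about five weeks after harvest. This is the step that matters most. If pressed, allow a little over two weeks and expect perhaps two-thirds of the coverage. Avoid freezing, which should preserve the contaminants. Organelles are no reason to rush, as they contribute only about 6% of parasite DNA after sporulation.
4. Extract a small aliquot from each farm weekly and measure parasite nuclear copies per nanogram by qPCR. Proceed when the values flatten.
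5. Wash out the dichromate. Bleaching now is sensible, but do not count on it to replace the wait.
6. Break the oocysts with 0.5 mm glass beads, beginning with three 30-second bursts, and extract. Check fragment sizes, because beads shear DNA.
7. Compare yield with your count. Ten million sporulated oocysts hold about 5 µg, so a large excess suggests foreign DNA, however good the absorbance ratios.
8. Run a brief pilot. For each barcode, depth equals expected reads × mean trimmed length × nuclear mapping fraction ÷ 53 Mb. Measure that fraction in bases, since your read lengths vary. Even aged material may be far from pure.
9. After the full run, recheck the fraction and classify the unmapped reads.

The evidence for this timing is narrow, and the effects of refrigeration or longer storage are unknown, so let your qPCR settle the date.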